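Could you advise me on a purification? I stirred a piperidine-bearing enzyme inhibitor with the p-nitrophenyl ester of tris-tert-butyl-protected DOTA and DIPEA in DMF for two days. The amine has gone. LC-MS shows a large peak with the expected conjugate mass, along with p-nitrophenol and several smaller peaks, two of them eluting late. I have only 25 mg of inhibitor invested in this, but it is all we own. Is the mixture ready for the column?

Extra peaks in such couplings arise from leftover reagent, its breakdown products and side reactions. With unprotected DOTA, they can also be conjugate carrying one to three extra p-nitrophenyl groups, presumably on the free acids, and about 3 hours at 70 °C turns those into product before purification. Your chelator's other three acids are blocked as tert-butyl esters, so these adducts are not expected and heating offers no gain. Go ahead and concentrate the mixture, purify the protected conjugate, confirm its mass and deprotect as usual.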